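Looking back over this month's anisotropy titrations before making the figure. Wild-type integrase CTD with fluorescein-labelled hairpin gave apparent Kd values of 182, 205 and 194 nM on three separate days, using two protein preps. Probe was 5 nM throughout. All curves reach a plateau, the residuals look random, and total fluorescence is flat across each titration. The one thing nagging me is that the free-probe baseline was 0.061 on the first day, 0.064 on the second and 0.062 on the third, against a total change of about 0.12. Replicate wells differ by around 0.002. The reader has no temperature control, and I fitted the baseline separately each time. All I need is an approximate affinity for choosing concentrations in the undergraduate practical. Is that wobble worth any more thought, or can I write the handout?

I can write the handout. The baseline spans 0.003, which is only 2.5% of the total change and barely more than the difference between replicate wells. That is unremarkable for a reader without temperature control, and fitting each baseline separately already accounts for it. Three Kd values within about 6% of their mean, across two preps, are more than good enough.

I'll quote an apparent Kd of about 200 nM at room temperature and keep the probe at 5 nM. Twelve twofold dilutions from 8 µM down to about 4 nM, plus a probe-only well, will cover both ends of the curve. I'll tell the students to expect anisotropy to rise from roughly 0.06 to 0.18.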